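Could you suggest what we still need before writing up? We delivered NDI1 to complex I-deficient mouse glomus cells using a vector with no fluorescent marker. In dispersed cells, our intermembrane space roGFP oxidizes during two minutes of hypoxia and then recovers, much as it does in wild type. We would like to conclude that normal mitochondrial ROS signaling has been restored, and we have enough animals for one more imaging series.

Spend that series on roGFP targeted to the matrix, the compartment NDI1 faces. Native cells lower their matrix ROS in hypoxia, whereas NDI1 can make it climb. Peroxide escaping from there could produce your normal-looking traces, so those traces cannot establish the source.

Image wild-type and deficient cells, each with and without NDI1, continuously through hypoxia and reoxygenation. After subtracting background, calculate R = F400/F484 and ΔR = R(hypoxia) − R(baseline), taking the hypoxic value before oxygen returns. Confirm recovery, then verify the sensor with 0.1 mM hydrogen peroxide. Expect positive ΔR wherever NDI1 is expressed, even alongside intact complex I, and negative ΔR elsewhere.

On spare coverslips, follow NADH autofluorescence with 1 µM rotenone. A hypoxic rise that persists points to NDI1 carrying the response.

If only NDI1 cells show reversible matrix oxidation, report rescue with altered ROS compartmentalization. This pattern has little replication, so let your own signs decide. Describe leakage at NDI1 and outward diffusion as inferences, and leave causation open, since NADH signaling also recovers.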